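How much can a band in the right place tell you? Consider a true gene knockout checked by reverse-transcription PCR. A spliced copy of the gene, lodged elsewhere in the genome and transcribed, can supply a product of exactly the normal length. The deleted gene seems active until someone sequences the band.

Or consider selecting self-cleaving DNA by cutting the shortened product from a gel. With salt present, some intact guanine-rich strands fold tightly enough to run alongside it and are harvested as catalysts. In both cases, different molecules reach one position and take the name of whichever was wanted.

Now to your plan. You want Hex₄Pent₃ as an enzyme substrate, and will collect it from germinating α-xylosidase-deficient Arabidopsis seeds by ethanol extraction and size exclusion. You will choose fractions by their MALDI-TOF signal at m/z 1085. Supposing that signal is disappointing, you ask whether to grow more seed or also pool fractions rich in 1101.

Pooling on 1101 would be like excising that gel band. The potassium adduct you want belongs there, but so does the sodium adduct of the sugar with one extra oxygen. Telling them apart takes resolving power above 50,000. You could bottle a largely different compound, then blame your enzyme for its behavior.

In these seeds, oxidation of the free oligosaccharide can be substantial, so your next step is identification. Run the fractions by high-resolution negative-mode LC-MS/MS, using size exclusion in 50 mM ammonium formate with 0.1% formic acid. Whichever metal it carried in MALDI, unmodified sugar now gives 1061.341, while oxidized sugar gives 1077.336. Fragmentation is your equivalent of sequencing the band: look for 1077 going to 941, a loss of 136 Da in place of the ordinary 120. Choose fractions, and decide whether to scale up, only after tracing the two ions separately.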